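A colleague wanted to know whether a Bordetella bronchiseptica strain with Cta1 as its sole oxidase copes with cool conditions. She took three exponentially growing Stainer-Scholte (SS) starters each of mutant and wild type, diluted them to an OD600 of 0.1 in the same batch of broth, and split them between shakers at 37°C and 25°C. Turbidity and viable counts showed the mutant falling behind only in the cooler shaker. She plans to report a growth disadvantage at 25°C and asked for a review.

Her interpretation is sound. With this strain, a reviewer should ask where the inoculum came from, because colonies moved straight from Bordet-Gengou blood agar can fail in SS broth even though the strain is capable of growing there. That situation calls for a passage on SS agar before anyone claims a defect.

Her cells, however, were already multiplying in SS broth. Dilution changed neither their nutrition nor their liquid surroundings, and portions of the same starters kept pace with wild type at 37°C. An additional plate would cost days and resolve nothing.

She should continue with the ordinary analysis. For each flask, she can plot the natural logarithm of OD600 against time and take the slope of the straight portion as the growth rate. She should then compare the ratio of mutant to wild-type rates at the two temperatures, treating each starter as one biological replicate. With the viable counts in agreement, she can report the disadvantage at 25°C for this medium and aeration.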